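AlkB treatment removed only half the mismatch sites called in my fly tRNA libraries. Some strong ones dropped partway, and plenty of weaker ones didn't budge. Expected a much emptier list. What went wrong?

Possibly very little went wrong, because AlkB only removes certain methylations. Your partial drops suggest incomplete digestion, while the unchanged weak sites are probably resistant modifications or background. Sort the sites by base and standard tRNA position to separate three cases.

1. Some sites aren't good substrates. Wild-type AlkB removes m1A and m3C well, m1G less well and dimethylguanosine at 26 poorly. Inosine at 34, acp3U and bulky modifications at 37 will remain. Adding the D135S mutant helps with m1G.

2. The reaction may be incomplete. Use m1A58 as your gauge, since it should fall sharply. If it doesn't, make the ferrous iron, ascorbate and 2-oxoglutarate fresh, remove any EDTA, and try a severalfold molar excess of enzyme over tRNA. Heating and snap cooling the RNA first can improve access.

3. Weak calls may be artifacts. Mismatches that match a related isodecoder suggest mismapping, and your fly stock may carry sequence variants. Cluster similar tRNAs and check genomic reads if you have them.

Before remaking libraries, titrate the enzyme on one sample and check for loss of the m1A58 stop by primer extension. If it plateaus, try a second treatment or a new batch. Then call sites by their reproducible drop against a mock treatment, without requiring them to disappear.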